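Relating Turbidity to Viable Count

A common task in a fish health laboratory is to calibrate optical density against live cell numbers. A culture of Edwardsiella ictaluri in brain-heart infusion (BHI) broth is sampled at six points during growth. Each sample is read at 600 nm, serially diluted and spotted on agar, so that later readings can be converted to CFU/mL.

Make all counts on BHI agar containing bovine liver catalase at 100 U/mL, adding fresh, filter-sterilized enzyme once the agar has cooled to 45–50 °C. Without it, E. ictaluri may produce patches rather than countable colonies, and any undercount passes into the calibration. Peroxide in the medium is thought to stop solitary cells from growing. Supplemented agar is also the proper reference for any selective medium, because ordinary BHI may itself recover cells poorly. Experience is limited to one strain, so begin by plating yours with and without the enzyme.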